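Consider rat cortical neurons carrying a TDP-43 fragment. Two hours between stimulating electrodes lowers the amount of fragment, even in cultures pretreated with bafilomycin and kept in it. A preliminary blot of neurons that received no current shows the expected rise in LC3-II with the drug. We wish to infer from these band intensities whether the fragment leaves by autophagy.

LC3-II reflects formation minus removal. Bafilomycin inhibits removal, so the normalized difference D = drug − vehicle is our evidence of blockade. The preliminary blot establishes only that D(sham) is positive. Yet the fragment disappears under stimulation, which limited evidence suggests can nearly eliminate that difference. We therefore need D(stimulated), which requires both treatments under both conditions. Because accumulation could resume afterward, we maintain the drug and harvest as the current ceases. If D(stimulated)/D(sham) falls well below one, beyond replicate noise, blockade is unestablished, and independence from autophagy does not follow.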